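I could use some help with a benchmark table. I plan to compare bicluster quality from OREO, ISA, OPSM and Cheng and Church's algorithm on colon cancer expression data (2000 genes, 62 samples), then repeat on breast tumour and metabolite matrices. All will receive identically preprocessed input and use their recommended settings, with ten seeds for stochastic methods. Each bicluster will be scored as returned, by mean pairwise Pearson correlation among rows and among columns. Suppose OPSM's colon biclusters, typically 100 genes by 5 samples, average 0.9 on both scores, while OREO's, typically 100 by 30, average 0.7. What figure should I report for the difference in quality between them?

Before subtracting, consider whether a correlation over 5 selected samples means the same thing as one over 30. OPSM picks genes whose values rise in the same order across its chosen samples. Any two sets of five numbers sorted into the same order are strongly correlated, roughly 0.9 even for Gaussian noise. Finding such genes is also easy. Five samples have only 120 orderings, so about 17 of your 2000 genes would match any given one by chance. The algorithm can choose among hundreds of millions of ordered sample sets, and correlation among genes enlarges the best groups further. A group of 100 may well reflect real structure, but its row score is about what the selection rule alone would produce. Holding 0.7 across 30 samples is much harder, so this effect could account for the entire gap or reverse the ranking.

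The column score doesn't rescue the comparison. Although both methods' column correlations use about 100 genes, OPSM needs agreement among only 10 sample pairs, against OREO's 435, and a few similar samples are easier to find than thirty. If preprocessing leaves differences in baseline gene abundance, even random samples will correlate strongly. Identical inputs and extra seeds remove neither problem, and the size bias will follow you into the other datasets.

There is therefore no defensible figure for the quality difference from these numbers, and you shouldn't report 0.2 as an OPSM advantage. List 0.9 and 0.7 as raw scores beside their dimensions. Then compare at matched sizes, for example by selecting the best five samples within each OREO bicluster, which I would expect to close much or all of the gap. Also rerun each algorithm on matrices shuffled within genes, and report how far its real biclusters exceed those null results in size and, at comparable dimensions, in score.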